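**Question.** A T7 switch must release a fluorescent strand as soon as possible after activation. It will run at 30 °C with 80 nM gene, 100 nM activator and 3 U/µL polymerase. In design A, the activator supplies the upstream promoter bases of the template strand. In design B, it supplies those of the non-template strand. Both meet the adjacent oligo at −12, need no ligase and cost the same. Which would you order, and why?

**Model answer.** Once activated, the designs have the same promoter sequence and differ in which backbone is interrupted. That is not enough to make them equivalent. A protein meets the two strands of its binding site differently, so a break in one may matter more than a break in the other. Nor does knowing which strand is copied reveal which break is tolerated, because recognising a site and copying a sequence are separate tasks.

B is tempting because it preserves the strand that the polymerase reads. In fact it delays RNA production and therefore fluorescence, and its sluggishness could prompt a needless search for an annealing fault.

Order A. As a matter of observation, a T7 promoter with a template nick at −12 performs close to an intact one, while a non-template nick roughly doubles RNA-driven response times at this temperature. Poorer polymerase binding might account for this. The ranking is more secure than the exact ratio.

Have the non-template strand synthesized in one piece, covering the docking arm, the whole promoter and the transcribed region. End the template strand with its 3′ terminus at −12. The activator should provide the remaining template bases and pair stably with the arm, and the planned 100 nM is sufficient.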